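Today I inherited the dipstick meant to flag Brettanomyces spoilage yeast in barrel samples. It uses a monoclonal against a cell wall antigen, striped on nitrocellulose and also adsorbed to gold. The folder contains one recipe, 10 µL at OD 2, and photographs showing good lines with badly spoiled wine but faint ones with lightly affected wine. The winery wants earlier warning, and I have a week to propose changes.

My instinct is to add gold, but both reagents want the same epitope. The gold has the whole run to bind, leaving the stripe whatever remains. Heavier coating or more particles could thus reduce capture. That can happen even with washed conjugate and repetitive viral surfaces, so I cannot assume yeast is exempt.

Nor can I assume less is better. Labs disagree, and the masking evidence is narrow and viral. Some strips prefer OD 0.5, and others keep improving until background caps them at OD 4–6. I need my own map.

I will find the least antibody that keeps salted OD 1 gold near an A540/A620 of 3. Then I will block and wash batches carrying 0.5, 1, 1.5 and 2 times that amount and inspect their spectra. Each gets tested at OD 0.5, 1, 2, 4, 6 and 8 in 10 µL, against duplicate clean and lightly spoiled wines.

I want the strongest stable result with blank negatives, and I will explore further if it sits at an extreme. Replicate dilutions against the inherited recipe will tell me whether it warns earlier.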